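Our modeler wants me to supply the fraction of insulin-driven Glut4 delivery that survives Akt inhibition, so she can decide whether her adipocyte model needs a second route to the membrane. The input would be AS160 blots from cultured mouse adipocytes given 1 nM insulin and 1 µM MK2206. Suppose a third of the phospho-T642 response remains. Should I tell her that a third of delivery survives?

That would put a phosphorylation number into a trafficking equation. In this kind of culture at this insulin concentration, MK2206 can eliminate Glut4 translocation while part of the T642 signal stays. The explanation is unsettled, but the true surviving delivery could be zero, and she might build a route to explain something that doesn't occur. Since laboratories get different results here, I can't simply send her zero either. I have to measure delivery in our cells.

I'll express HA-Glut4-GFP and withdraw serum for 2 hours. Cells will get 60 minutes of vehicle or MK2206, initially at 0.01, 0.03, 0.1, 0.3, 1 and 3 µM, followed by 30 minutes with or without 1 nM insulin. After fixing, I'll label surface HA without permeabilizing and take background-corrected HA/GFP from at least 50 cells in each condition. Sister dishes will give me phospho-T642 over total AS160, with exposures in the linear range.

For each assay, the surviving fraction is (insulin minus basal with drug) divided by (insulin minus basal with vehicle). Comparing those fractions across doses tells me whether our blots can stand in for imaging. Just adding drug until the lane is blank wouldn't settle it. That overshoots if phosphorylation lasts longer, and stops short if translocation does.

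Her model assigns the lost response specifically to Akt, so I also need a rescue at the lowest dose that brings translocation to basal. I'll electroporate 30 µg of inhibitor-resistant Akt2-W80A with 45 µg of reporter, looking for restored translocation with drug and no change without it. The mutant resists up to 1 µM, and I won't count on more. A failed rescue would send me to check expression and try a lower dose.

I'll give her the fraction from imaging. If it is indistinguishable from zero and the rescue works, I'll tell her these data call for no second route, whatever remains on the blot.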